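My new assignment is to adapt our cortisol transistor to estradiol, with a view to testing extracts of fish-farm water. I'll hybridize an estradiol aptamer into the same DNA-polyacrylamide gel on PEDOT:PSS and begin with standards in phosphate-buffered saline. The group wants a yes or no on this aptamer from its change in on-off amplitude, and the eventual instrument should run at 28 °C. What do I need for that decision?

I should record the signed response at about 21, 25 and 35 °C as well as 28 °C, using a near-saturating dose beside vehicle and nonspecific DNA controls. With cortisol, this gel's signal can reverse on warming, and one aptamer goes quiet midway while still binding in solution. Whether estradiol does likewise is an open question, so I can't trust a lone flat trace.

Any silent temperature gets calorimetry against a dilution control. If 28 °C responds repeatably, I'll say yes for that temperature. If only calorimetry responds there, I'll record a binder that lacks a readout at 28 °C.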